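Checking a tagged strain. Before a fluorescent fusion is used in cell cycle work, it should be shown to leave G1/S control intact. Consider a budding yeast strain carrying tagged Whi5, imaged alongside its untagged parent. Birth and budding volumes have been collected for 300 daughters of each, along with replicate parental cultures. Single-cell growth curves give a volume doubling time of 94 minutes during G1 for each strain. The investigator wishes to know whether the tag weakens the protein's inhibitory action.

The customary test compares volume gained in G1 at equal birth size, and it fails when strains grow at different rates, since slower growth reduces gain without any change in timing. Here both strains double their volume in 94 minutes, so gain faithfully reflects G1 duration and the customary test is appropriate. Calculate ln(V_budding/V_birth) for every daughter and compare strain medians within shared birth-size classes. A reduction exceeding the spread among parental replicates suggests that the tag impairs inhibition.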